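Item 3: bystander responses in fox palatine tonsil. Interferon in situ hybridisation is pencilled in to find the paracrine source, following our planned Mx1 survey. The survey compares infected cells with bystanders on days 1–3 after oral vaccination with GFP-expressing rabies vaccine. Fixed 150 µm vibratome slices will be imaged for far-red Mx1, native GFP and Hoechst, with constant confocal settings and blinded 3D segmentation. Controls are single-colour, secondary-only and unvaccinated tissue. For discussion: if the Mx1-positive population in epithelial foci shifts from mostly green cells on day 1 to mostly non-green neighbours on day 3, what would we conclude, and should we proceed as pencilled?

Mx1 reports that a cell has responded to type I or type III interferon, without identifying who made it. A shift towards non-green neighbours would fit a paracrine response spreading from infected epithelium, but it would also fit interferon supplied by recruited leukocytes. In situ hybridisation is a sensible way to separate those sources.

The denominator matters, though. The green share of Mx1-positive cells would fall if infected cells were shed or killed, even with no new response among their neighbours. Rabies phosphoprotein could also dampen interferon signalling within infected cells. The planned segmentation already gives counts and intensities for both classes, so it can show whether responding neighbours actually become more numerous.

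I am less worried about the imaging. Single-colour controls address bleed-through, secondary-only tissue addresses background, and unvaccinated tonsil establishes resting Mx1. Constant settings and blinding protect the comparison between days. Antibody penetration may be uneven through 150 µm, but adjacent cells at the same depth share that limitation, so it is unlikely to create the reversal.

What those controls cannot establish is that a non-green cell is uninfected. Native GFP needs time to accumulate and loses some brightness on fixation, while interferon suppresses the viral expression that produces it. Some day 3 neighbours could therefore carry a restricted infection. Timing is the other risk, because Mx1 protein can persist for days after a brief burst of interferon transcription. Probing only when the bystander signal peaks could miss the source entirely.

I would read the shift as consistent with a local bystander response, with the producing cells still unidentified, and proceed with the hybridisation for type I and III interferons. I would run it across days 1 to 3 and include a probe for viral RNA. If the non-green cells around the foci lack viral RNA, the bystander reading stands. If many contain it, I would reclassify them as virus-exposed or infected and restrict the paracrine claim to the remainder.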